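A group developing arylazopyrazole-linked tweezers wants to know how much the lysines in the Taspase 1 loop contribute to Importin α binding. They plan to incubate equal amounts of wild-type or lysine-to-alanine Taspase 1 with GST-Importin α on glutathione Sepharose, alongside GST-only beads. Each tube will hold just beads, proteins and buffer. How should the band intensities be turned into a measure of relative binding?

Start with what remains on a washed bead. Prey can be held by the bait or retained nonspecifically. Assuming that these contributions add and that detection is linear, the band intensity is I = k(B + N), where B is bait-bound prey, N is background and k is the detection factor.

Adding a divalent arylazopyrazole tweezer can spoil this model. Most stick to glutathione Sepharose, so a band can no longer be assigned simply to inhibition or its absence. That situation calls for a bait-free bead control with compound and, by default, an anisotropy titration in solution.

These tubes contain no tweezer, however. The only variable is the prey's sequence, so the ordinary derivation holds. Taking GST-only beads to represent the background gives I0 = kN, and therefore I − I0 = kB. Dividing each corrected band by that variant's input band cancels k and gives a quantity proportional to the fraction captured:

R = [(I − I0)/input] for mutant ÷ [(I − I0)/input] for wild type.

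The group should run the pull-down as planned with equal bait loading, and read a reproducible R below one as reduced binding by the mutant.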